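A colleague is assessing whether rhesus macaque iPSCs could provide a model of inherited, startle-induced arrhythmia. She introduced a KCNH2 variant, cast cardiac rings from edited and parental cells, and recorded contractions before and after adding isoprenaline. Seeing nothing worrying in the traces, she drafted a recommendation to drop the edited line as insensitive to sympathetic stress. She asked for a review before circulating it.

Before dropping the line, fuse its rings to sympathetic organoids made from the edited cells and activate the neurons. KCNH2 variants can make these cells overactive. Her challenge left out their firing, local transmitter release and co-transmitters, and isoprenaline alone can make susceptible muscle look especially regular.

The replacement experiment takes about three months. She should set 250,000 iPSCs in 50 µL of 1 mg/mL collagen and feed them Neurobasal-A containing B27, N2 and ascorbate, with these additions.

| Days | Additions |
|---|---|
| 0–5 | 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021, 10 µM DAPT |
| 3–10 | 100 nM retinoic acid |
| 3–15 | 10 ng/mL BMP4 |
| 10–15 | 10 ng/mL FGF2 |
| 10–28 | 5 ng/mL TGFβ1 |
| 15–28 | 2.5 µM DAPT |

After checking PHOX2B, TH and DBH, she should lodge each day-40 organoid between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts) and allow six weeks in 1:1 neural and cardiac media. She needs fully parental tissues, fully edited tissues, and parental muscle with edited neurons, which reveals what the nerves alone contribute.

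With calcium titrated to half-maximal force, she should record baseline beating, add 100 nM atropine against the organoid's cholinergic output, and deliver 30 µM nicotine. The effect may be brief, so the endpoint is interbeat-interval standard deviation during the first 30 seconds, compared with baseline and between groups. Traces will distinguish extra beats from simple speeding, and voltage recordings can confirm afterdepolarizations.

Separate runs should cover 1 µM isoprenaline, pretreatment with 1 µM propranolol, nicotine on nerve-free edited rings, and repeat nicotine with and without 50 µM mexiletine. Propranolol failure would not clear the neurons, while mexiletine at this supraclinical dose acts on both nerve and muscle.

Transfer to macaque cells is unproven. She should first confirm that parental tissues accelerate with nicotine and slow with propranolol, casting extras and reporting every nonresponder.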